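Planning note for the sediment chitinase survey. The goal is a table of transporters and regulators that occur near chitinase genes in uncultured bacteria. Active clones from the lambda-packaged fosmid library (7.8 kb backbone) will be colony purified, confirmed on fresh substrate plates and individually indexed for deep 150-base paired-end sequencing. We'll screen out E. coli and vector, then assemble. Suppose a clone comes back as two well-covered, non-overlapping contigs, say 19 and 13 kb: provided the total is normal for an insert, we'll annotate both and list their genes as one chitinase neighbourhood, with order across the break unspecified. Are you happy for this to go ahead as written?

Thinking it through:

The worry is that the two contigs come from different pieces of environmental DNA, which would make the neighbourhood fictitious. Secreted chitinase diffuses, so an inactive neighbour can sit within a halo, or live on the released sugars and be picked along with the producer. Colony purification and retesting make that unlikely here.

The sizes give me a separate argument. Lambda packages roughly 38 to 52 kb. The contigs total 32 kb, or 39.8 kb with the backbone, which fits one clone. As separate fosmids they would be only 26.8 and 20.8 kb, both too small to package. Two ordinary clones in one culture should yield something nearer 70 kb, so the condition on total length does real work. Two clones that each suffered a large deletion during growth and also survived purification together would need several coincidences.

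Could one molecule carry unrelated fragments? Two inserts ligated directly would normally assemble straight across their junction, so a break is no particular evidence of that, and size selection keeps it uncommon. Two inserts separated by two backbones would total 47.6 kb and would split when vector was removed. That fits the capsid, so would anything in the plan catch it? It is one molecule, so it would survive colony purification, stay active and cover both contigs well. Short reads would collapse the identical backbones, and the vector screen would erase the evidence. Deeper sequencing would change nothing.

I don't know how often this happens, but even an uncommon construct could be well represented among clones that assemble in two pieces. A normal 32 kb total cannot distinguish it from one insert broken by a repeat. The table could then place a transporter beside a chitinase from a different organism.

So I would change the rule for two-contig clones. Using the unfiltered reads, count the contig ends that adjoin vector: one interrupted insert gives two, while two inserts give four. Merge the gene lists only when long reads or a sequenced PCR product join the contigs without intervening vector. Until then, list only genes on the chitinase's own contig as neighbours, and report the other contig's linkage as unknown.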